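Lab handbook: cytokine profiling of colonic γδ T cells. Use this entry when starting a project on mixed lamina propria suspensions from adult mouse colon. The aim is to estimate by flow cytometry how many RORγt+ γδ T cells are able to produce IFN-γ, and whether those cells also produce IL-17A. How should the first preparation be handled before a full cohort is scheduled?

The detail that matters is IFN-γ within an RORγt+ γδ gate. In mouse small intestine, such cells make negligible IFN-γ with PMA/ionomycin alone but produce it after IL-23 priming. For colon, treat IL-23 as the first thing to try.

1. Split one preparation four ways, so that animal differences cannot affect the comparison.
2. Prime for 3 hours with nothing, IL-23 (40 ng/ml), IL-12 (20 ng/ml) or more IL-12. The last well shows whether any IL-23 advantage depends on dose.
3. Add PMA (50 ng/ml), ionomycin (750 ng/ml) and monensin for another 3.5 hours to trigger and trap cytokines.
4. Stain and count IFN-γ+ cells with and without IL-17A among live RORγt+ γδ T cells, because IL-23's lead over IL-12 in small intestine lies mainly in double producers.
5. If every well is negative, check viability, cytokine activity and Tbet, which the response requires.
6. Look for the small intestinal pattern of a nearly blank unprimed well and IL-23 ahead of 20 ng/ml IL-12. If IL-23 wins, use it for the whole cohort.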